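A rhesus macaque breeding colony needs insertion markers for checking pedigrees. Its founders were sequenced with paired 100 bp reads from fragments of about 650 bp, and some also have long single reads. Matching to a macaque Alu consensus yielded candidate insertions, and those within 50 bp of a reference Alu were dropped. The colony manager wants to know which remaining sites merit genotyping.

The fragments are thirteen times longer than the 50 bp margin. A molecule starting in unique DNA can thus end in a reference Alu some 650 bp away. When its length is atypical, the pair appears discordant, and the caller infers an insertion far outside the margin. It follows that pair-only candidates should be removed within one fragment length on either side of annotated Alus. Begin with an upper percentile of the measured sizes.

A long, uniquely anchored split read contains the junction itself, so this geometry does not apply. Keep such calls near Alus, where blanket masking would erase real markers.

The consensus match has a further consequence. Macaque Alus, like human ones, derive from 7SL RNA, so reads from 7SL genes and pseudogenes can match too. These carry the srpRNA label and were untouched by your filter. Eliminate candidates of either evidence type within 200 bp of 7SLRNA annotations.

Treat both distances as provisional in macaques. Plot candidate density against distance from each feature, separately for pairs and split reads, and extend the margins until no excess remains.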